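Dear student,

Seeing mouse blood progenitors multiply after receiving a signaling protein on lipid-protein nanodisks, a hurried reader gives the signal all the credit. But the disks can expand those cultures with nothing aboard. We don't know how, only that a comparison with buffer hides their share.

The same reader would take a reporter's dimming as the measure of how often a gene editor had written a stop signal into it. Yet an editor that can nick the gene but cannot write also dims it somewhat. Both times, the equipment for doing a job produces some of the outcome. This brings me to your project.

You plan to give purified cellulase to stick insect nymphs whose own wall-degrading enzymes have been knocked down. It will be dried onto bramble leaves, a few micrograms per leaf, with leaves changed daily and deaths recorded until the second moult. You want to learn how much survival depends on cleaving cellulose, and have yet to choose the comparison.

Your equipment, too, arrives along with its function. The body of the enzyme corresponds to the disk or the nicking editor, with the difference that your animals can eat it. If they are starving amid sealed leaf cells, that might keep some alive, and you would put their survival down to cleavage. Because any digestible protein might do this, you need an unrelated one as well as a disabled one.

I can't promise it happens in stick insects, but pectinase-deficient beetle larvae gain partial rescue from very little protein, even boiled enzyme, probably as food. Pilot four treatments with the same wetting agent: vehicle, cellulase, boiled cellulase shown to be inactive, and albumin, with all proteins at equal mass. Budget enough nymphs to resolve a boiled group lying halfway between vehicle and enzyme. If protein alone helps, albumin should beat vehicle too. Claim for cleavage only the margin of active over boiled.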